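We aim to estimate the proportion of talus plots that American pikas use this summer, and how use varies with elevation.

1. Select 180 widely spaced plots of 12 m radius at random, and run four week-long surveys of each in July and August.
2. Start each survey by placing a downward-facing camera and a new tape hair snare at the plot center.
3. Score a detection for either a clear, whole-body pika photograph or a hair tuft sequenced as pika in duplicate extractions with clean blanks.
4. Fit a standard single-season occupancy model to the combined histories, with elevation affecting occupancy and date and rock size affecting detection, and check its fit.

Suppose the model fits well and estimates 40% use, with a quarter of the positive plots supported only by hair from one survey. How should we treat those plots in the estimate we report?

A quarter of the positive plots rest on hair from one survey, so I need to know whether that hair could be there without a pika having used the plot this summer. A standard occupancy model allows for missed animals but takes every detection as true, and false ones would push the estimate upward.

Talus can hold hair from earlier years alongside fresh hair, and sequencing would not distinguish them. That would worry me if you were collecting from crevices or reusing snares. But the tape is new at each survey, and the evidence is a tuft, which is much more likely to be pulled from a passing animal than blown in. Hair from a woodrat or marmot is excluded by the sequence. Laboratory contamination is unlikely to produce pika in duplicate extractions while leaving the blanks clean.

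Next I wonder whether the missing photographs count against these plots. I don't think they do. A pika can brush the tape without triggering the camera, or leave only a blurred or partial image that your rule rejects. Both devices run over the same week and feed one detection score, so the model does not need them to agree or to work independently.

Nor is a single detection surprising. If the weekly chance of detection at a used plot were one half, about 27% of positive plots would be positive exactly once in four surveys, and lower detection would make that more common. These histories help the model estimate how many used plots were missed entirely. Erasing them would favor plots where pikas are conspicuous, probably lowering the estimate and possibly distorting the elevation trend.

Finally, some tufts could come from animals passing through. That would matter for a claim about resident pikas, but your stated quantity is summer use, which includes such visits. Wide spacing also makes it unlikely that one animal accounts for several plots.

I am confident these plots should count, mainly because of how the detections were obtained, since good fit alone could not validate them. Keep them as positives in the planned model, and report 40% summer use with its confidence interval and the elevation relationship.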